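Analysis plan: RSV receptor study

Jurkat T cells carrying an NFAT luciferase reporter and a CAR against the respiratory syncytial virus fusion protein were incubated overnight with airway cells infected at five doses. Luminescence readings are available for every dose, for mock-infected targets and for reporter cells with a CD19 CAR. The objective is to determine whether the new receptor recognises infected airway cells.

Scoring a positive dose trend as cell recognition could credit airway cells with activation caused by free virions, which also display fusion protein and increase with dose. Mock and CD19 controls would be negative either way.

We will therefore expose both CAR lines and parental reporter cells to titrated purified virions without airway cells. Luminescence induced only in the antiviral line will indicate virion recognition. In that event, coculture signal will be attributed to antigen on cells, particles or both. Concluding cell recognition will require surface staining of unpermeabilised targets and specific lysis by primary CAR T cells.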